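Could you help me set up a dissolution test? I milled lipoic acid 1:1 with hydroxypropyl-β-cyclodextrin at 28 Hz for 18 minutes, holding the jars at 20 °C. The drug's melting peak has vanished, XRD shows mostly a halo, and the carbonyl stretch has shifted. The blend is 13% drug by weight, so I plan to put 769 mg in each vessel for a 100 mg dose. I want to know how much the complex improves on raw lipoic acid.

Hold off on the 769 mg until you have measured how much lipoic acid survived. Milling like yours can cost roughly 40% of it, probably because the thermostat cannot prevent heating and shear at each impact. Your three observations are compatible with that loss and do not prove inclusion either. I would proceed as follows.

1. Assay the fresh powder, since everything else depends on this. Sonicate several weighed portions in 1:1 methanol and water by volume, filter, and run HPLC with detection at 215 nm. Treat an unmilled mixture identically to confirm that extraction works.
2. Divide the intact drug found by the powder mass to get your real loading. Divide that by 0.13 for recovery, allowing for any change in moisture.
3. If recovery is poor, sonicate for longer and assay washings from the jars and balls. Lipoic acid can stick to the walls.
4. Weigh 100 mg divided by the real loading. If that were 0.09, for example, you would need about 1,110 mg, and your planned portion would level off near 69% even when fully dissolved.
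5. If the loss is large, remake the material, because extra powder brings extra cyclodextrin and any degradation products. Should milling be essential, reduce the energy and follow both content and crystallinity over time, looking for a point where the drug is amorphous but intact.
6. For alternatives, use 1 g of total solids per 50 mL of water at 40 °C, dissolving the cyclodextrin first. Freeze-dry half and spray-dry half, with the inlet at 120 °C and the outlet near 54 °C. Choose by assayed recovery.
7. After dissolution, confirm that drug in the medium plus drug in the residue matches the assayed dose.

The evidence for the size of the loss is limited, and degradation is inferred from missing drug. If your assay supports 13%, your original weight is fine.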